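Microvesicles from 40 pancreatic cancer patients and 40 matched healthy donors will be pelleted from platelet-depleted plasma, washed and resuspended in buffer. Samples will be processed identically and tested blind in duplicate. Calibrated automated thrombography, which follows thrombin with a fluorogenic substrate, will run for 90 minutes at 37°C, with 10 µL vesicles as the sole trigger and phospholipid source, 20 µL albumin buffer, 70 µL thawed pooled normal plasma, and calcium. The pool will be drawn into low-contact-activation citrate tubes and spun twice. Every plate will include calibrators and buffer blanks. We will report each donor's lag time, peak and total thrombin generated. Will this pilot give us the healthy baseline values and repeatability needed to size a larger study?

Every number we want depends on healthy vesicles producing a thrombin burst, so we need to ask what would start one. Healthy blood vesicles carry very little active tissue factor. They supply phosphatidylserine, which supports clotting enzymes once activated but is a poor initiator. The other route is contact activation, which our collection tubes deliberately minimize, while double spinning removes platelets that might have helped.

The vesicles then make up at most a tenth of the reaction, whereas the plasma brings plenty of tissue factor pathway inhibitor and antithrombin. These shut down small amounts of initiating enzyme before feedback takes hold, creating a threshold. Pelleting may concentrate the vesicles, but washing loses some, and we have no assurance of crossing it. Some cancer samples may do so while many healthy samples stay flat or rise late on stray contact activation.

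Would 90 minutes rescue us? It helps with slow curves, but cannot fix a trigger that is neutralized as fast as it acts. A flat trace gives only a lower limit for lag time, and an unfinished one gives no dependable total. Duplicates that agree at zero would suggest excellent repeatability, while those near threshold could disagree wildly. Neither gives a useful variance for sizing a study.

Optical artifacts are less worrying, since calibrators correct for substrate consumption and fluorescence quenching. Blanks will reveal background activation too, but neither control can create a missing signal.

As written, the pilot carries a substantial risk of leaving the healthy baseline unmeasurable, although we cannot say how many donors would be affected. Before committing all 80 samples, we should run a few healthy preparations and blanks with and without an antibody blocking tissue factor pathway inhibitor, which lowers the threshold while leaving vesicles as the lipid source. We should proceed only with a condition that gives complete, repeatable healthy curves clearly separated from blanks, recognizing that the resulting baseline will apply to that version of the assay.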